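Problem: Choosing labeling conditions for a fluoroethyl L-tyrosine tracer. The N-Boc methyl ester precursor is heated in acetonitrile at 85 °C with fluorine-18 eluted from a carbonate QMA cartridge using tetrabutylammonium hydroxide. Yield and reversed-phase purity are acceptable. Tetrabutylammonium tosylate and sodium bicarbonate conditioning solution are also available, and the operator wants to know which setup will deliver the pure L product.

Remedy: Change the precursor first, preferably to the N-trityl tert-butyl ester. Hot base removes the alpha proton, leaving Boc methyl esters nearly racemic even with tosylate, which displaces basic anions from the resin. Bicarbonate conditioning makes that eluate more basic, so rinse with water only. Expect a Boc tert-butyl ester to retain most of its enantiomeric excess (ee), and a trityl tert-butyl ester essentially all, even with hydroxide. Evidence for this ranking is limited. Resolve a racemic standard by chiral HPLC, then compare precursor and product using ee = 100 × (S − R)/(S + R).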